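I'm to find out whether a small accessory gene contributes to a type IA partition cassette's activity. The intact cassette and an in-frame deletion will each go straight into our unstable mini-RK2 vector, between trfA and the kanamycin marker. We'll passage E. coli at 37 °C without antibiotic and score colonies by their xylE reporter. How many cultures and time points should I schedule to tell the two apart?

Before counting flasks, I should look at the map. I'm inserting something whose action extends beyond its own boundaries, right beside the genes that keep its carrier going. A protein that loads at one site and then travels along DNA can silence what it covers, so an insert can help and harm its vector at once. My assay would report only the balance.

Here the traveller is ParB, starting from parS, and both trfA and the marker lie within its range of several kilobases. Both constructs might therefore disappear as fast as the empty vector. I'd see no difference and might call the accessory gene dispensable. More replicates would only make me surer of it.

So cloning comes first on the schedule. I'll flank each cassette, parS included, with one symmetric, high-affinity lac operator per side, leaving the origin, trfA, marker and xylE outside. I'll also put lacIq on the backbone and omit IPTG. Operators alone can leave a working cassette looking inactive, whereas extra LacI can reveal its activity, probably by blocking ParB's progress. The evidence is narrow, so I'll run both cassettes and the empty vector with and without lacIq. That makes six plasmids, with three independent cultures each, plated nonselectively at 0, 20 and 40 generations. I'll judge the deletion within the lacIq set, provided that the intact cassette clearly beats its empty control.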